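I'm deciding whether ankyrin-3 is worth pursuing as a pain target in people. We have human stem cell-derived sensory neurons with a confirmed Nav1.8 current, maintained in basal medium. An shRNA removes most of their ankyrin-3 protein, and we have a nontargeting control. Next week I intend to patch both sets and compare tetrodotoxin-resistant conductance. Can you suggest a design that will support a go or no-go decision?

A quick comparison could wrongly dismiss the target. In rodent sensory neurons, removing ankyrin-3 or disrupting its hold on Nav1.8 reduces conductance after sensitization while sparing resting cells. It probably stabilizes channels that protein kinase A brings to the surface, and your basal cultures may have few of those.

Cross the two shRNAs with two conditions, resting and stimulated, putting most recordings into the latter. Once knockdown is established, stimulate with 8-Br-cAMP at 250 µM and 37°C during the final 30 minutes before patching. Time each dish separately so that delays are short and matched. Record in 500 nM tetrodotoxin and express conductance per unit capacitance.

The rodent evidence is modest and may not carry over to human cells, so pilot both states. First ask whether stimulation boosts conductance in nontargeting controls. If it does not, fix that before judging the target. Then compare knockdown with control under stimulation, accounting for differentiation batch. A reduction supports proceeding even if resting cells are unaffected. Stop only if sensitization worked and the confidence interval excludes a worthwhile effect chosen beforehand.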